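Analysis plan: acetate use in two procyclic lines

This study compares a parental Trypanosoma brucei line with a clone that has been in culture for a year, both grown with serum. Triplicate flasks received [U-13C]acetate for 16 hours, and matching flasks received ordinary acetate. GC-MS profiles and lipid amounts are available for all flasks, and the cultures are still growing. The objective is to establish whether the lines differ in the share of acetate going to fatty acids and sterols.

Each GC-MS enrichment reflects new tracer carbon spread through an entire pool, including lipid taken from serum. Fatty acids outweigh sterols five- to tenfold, so they can remain at background while receiving just as much acetate. Enrichment will therefore not be used to assign shares.

1. We will divide independently estimated tracer carbon by pool carbon. If this approaches control scatter, as expected for fatty acids, the primary measurement will use 14C, whose background is negligible.
2. About 10^8 cells will spend 16 hours in 5 ml containing 4 mM acetate and 10 µCi of [1-14C]acetate, with glucose, threonine and leucine matched.
3. Extracted lipids will be transesterified in methanol and sulfuric acid (40:1) at 80°C for an hour, separated by thin-layer chromatography and counted.
4. Band dpm divided by medium dpm per nmol of acetate will give retained acetate, expressed per hour per 10^8 cells and compared between lines.
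5. The 13C profiles will identify individual endogenous sterols, with cholesterol as the unlabelled control.

Flat fatty acid enrichment will be reported as below detection, with an upper bound checked against the radiolabel rate.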